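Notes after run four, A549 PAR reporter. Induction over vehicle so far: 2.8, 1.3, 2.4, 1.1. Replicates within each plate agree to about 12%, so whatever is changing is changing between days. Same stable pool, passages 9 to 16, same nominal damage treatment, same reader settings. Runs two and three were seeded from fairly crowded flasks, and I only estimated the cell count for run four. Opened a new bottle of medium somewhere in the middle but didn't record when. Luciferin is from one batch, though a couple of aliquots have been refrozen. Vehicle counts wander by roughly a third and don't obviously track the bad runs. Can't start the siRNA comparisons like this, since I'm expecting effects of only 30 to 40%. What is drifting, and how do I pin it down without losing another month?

My best bet is that the effective damage dose is drifting, through cell density or reagent potency. Crowded flasks alone don't explain it, since run three worked. Read timing comes next, because PAR turns over within minutes. Passage and medium fit the alternating results poorly, and luciferin should mostly cancel in the ratio.

- Run one plate with counted cells at 0.5, 1 and 2 times your usual density, comparing fresh and current damaging agent at three doses plus vehicle, read kinetically. If you use peroxide with a WWE split-luciferase reporter, include 25 µM and pick a dose where signal is still rising, since more than roughly 50 µM may suppress the light.
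- Then fix the best density, dose and timing, using subconfluent flasks, one medium bottle and single-use aliquots.
- If induction still wanders, thaw an early passage and test for mycoplasma.

After three consecutive runs above twofold, start the siRNAs, with non-targeting controls and cell counts on every plate.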